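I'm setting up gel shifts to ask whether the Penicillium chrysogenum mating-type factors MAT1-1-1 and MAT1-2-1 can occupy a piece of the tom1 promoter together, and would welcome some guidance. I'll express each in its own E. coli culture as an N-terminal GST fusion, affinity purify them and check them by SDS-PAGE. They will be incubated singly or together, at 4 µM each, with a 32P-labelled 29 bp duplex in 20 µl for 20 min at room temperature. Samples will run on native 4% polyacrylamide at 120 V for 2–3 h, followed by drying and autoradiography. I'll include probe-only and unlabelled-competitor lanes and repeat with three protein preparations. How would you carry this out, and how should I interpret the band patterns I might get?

Because both proteins carry GST, it is fair to ask whether the tags could join them and mimic co-occupancy. That would require a substantial population of mixed dimers. Your proteins are made separately, so each arrives as a stable homodimer with its GST interface already occupied. Subunit exchange should be limited during 20 minutes at room temperature, and GST dimers have little tendency to bind one another. I would expect the tags to enlarge both complexes, but a prominent joint band caused by them is unlikely. Avoid storing the proteins premixed.

Concentration deserves more attention. At 4 µM, DNA-binding domains can bind nonspecifically, and the mixed lane contains twice as much protein. A new band could therefore reflect additional loading of either factor. Running each alone at 8 µM, alongside a downward titration, will show whether that matters.

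I would go ahead, using trace probe, a common binding buffer with some poly(dI-dC), and a GST-only lane. Compare specific unlabelled competitor with a mutated or unrelated duplex. Run the gel cool in low-strength TBE and watch the dye front, since a 29 bp probe can leave a 4% gel during a long run.

A shift with either protein alone shows binding, and preferential competition by the cognate sequence supports specificity. A discrete new band, usually slower, that needs both proteins and is absent from the doubled single-protein lanes supports a complex containing both on the same DNA. It does not by itself show cooperativity or that both contact DNA, which binding-site mutants could address. Seeing only the two original bands gives no evidence of joint occupancy, although a fragile complex could dissociate in the gel. One band replacing the other suggests competition or sequestration, while signal stuck in the wells suggests aggregation and should not be scored as a joint complex.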